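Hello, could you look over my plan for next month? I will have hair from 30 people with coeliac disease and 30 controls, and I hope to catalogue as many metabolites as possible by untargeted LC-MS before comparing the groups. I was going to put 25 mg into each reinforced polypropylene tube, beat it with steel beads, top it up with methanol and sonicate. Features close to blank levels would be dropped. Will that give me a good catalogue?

Your catalogue could list metabolites as absent when they are really there. Methanol added to the milling tube picks up extra contamination, and genuine features that overlap with it can be dropped along with the background.

After beating, tip the powder, still dry, into a clean tube that you have tared. Keep the beads out, and don't scrape or rinse. Weigh the powder, then add methanol. Give your blanks the same milling and a mock transfer. You will recover less than 25 mg, so divide each sample's intensities by the mass you actually moved before comparing patients with controls.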